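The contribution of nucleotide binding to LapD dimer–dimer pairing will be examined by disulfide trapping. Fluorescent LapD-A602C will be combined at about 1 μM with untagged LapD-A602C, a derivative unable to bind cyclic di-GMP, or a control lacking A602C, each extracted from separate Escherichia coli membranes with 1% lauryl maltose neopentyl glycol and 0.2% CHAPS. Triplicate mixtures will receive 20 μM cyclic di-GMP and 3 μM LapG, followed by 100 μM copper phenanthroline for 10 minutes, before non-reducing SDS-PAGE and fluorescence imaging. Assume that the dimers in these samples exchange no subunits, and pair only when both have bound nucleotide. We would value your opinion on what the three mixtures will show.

Only the mixture containing binding-competent, untagged LapD-A602C should show two crosslinked fluorescent bands: an upper band of two tagged subunits, and a faster band of one tagged subunit joined to an untagged one. The mixtures containing the nonbinding derivative or the control lacking A602C should show the upper band without the mixed band. All three will also contain uncrosslinked fluorescent monomer.

Because dimers do not exchange subunits, a tagged subunit can bond to an untagged one only when two different dimers meet. In the first mixture, both bind nucleotide and both carry the cysteine. With equal amounts and random pairing, crosslinks between dimers will form tagged–tagged, mixed and untagged–untagged products at roughly 1:2:1. The last is invisible and the mixed product carries only one fluorophore, so the two visible products should contribute similar fluorescence.

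In the second mixture, the derivative has the cysteine but cannot bind nucleotide, so it stays unpaired while the fluorescent dimers pair with each other. In the third, the control pairs normally but cannot complete the disulfide. It also occupies some fluorescent dimers in unproductive pairs, so the upper band may be weaker than in the second mixture.

One might ask whether detergent lets the receptors meet in ways a membrane would forbid. To alter this pattern, it would have to allow pairing without bound nucleotide, which your premise excludes. All three mixtures also share the same detergents, and indiscriminate crosslinking would reveal itself as a mixed band with the nonbinding derivative. Solubilisation therefore does not undermine this comparison.

The design answers the question posed. A mixed band confined to the first mixture shows that separate dimers become linked through residue 602, and that a nucleotide-bound dimer cannot recruit a partner unable to bind cyclic di-GMP.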